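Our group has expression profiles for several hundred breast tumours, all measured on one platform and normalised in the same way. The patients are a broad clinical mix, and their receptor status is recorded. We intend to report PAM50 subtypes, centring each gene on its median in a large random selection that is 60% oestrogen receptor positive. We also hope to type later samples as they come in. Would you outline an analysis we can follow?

Add a second round of classification, centred on the average of the subtype averages. Your proposed round alone would give a different answer for around one tumour in twenty if a colleague made another selection, and possibly more on microarrays. So many tumours lie near a boundary that even large, receptor-matched selections leave enough noise to tip them over.

Begin as you intended, with at least 50–100 tumours supplying the medians. Subtract these from the log2 profiles, and give every tumour the preliminary label of the centroid with which it has the greatest Spearman correlation. If a major subtype is missing, this cohort should not supply a reference.

Now comes the essential part. Return to the uncentred log2 data for all patients, and find each gene's mean separately in Luminal A, Luminal B, HER2-enriched, Basal-like and Normal-like tumours. Add the five means and divide by five. If Normal-like cases are rare or sometimes absent, use the other four and divide by four. Subtract the result from the original log2 profiles and choose the best centroid afresh.

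This works because the random selection now influences the reference only through a few uncertain preliminary labels, while abundant subtypes get no extra say. With RNA-seq, expect differences between runs to fall to around one in a hundred.

Measure that yourselves by running both rounds from about ten different selections and comparing the final labels pairwise. Mark any tumour that keeps changing or has two almost equal top correlations.

Keep the final 50 reference values for later samples, which can then be typed individually without receptor status, provided that quantification and normalisation stay the same. Your labels may differ from published ones, which depend on their own reference. Describe yours as more reproducible, since agreement between runs on one cohort does not demonstrate biological accuracy.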